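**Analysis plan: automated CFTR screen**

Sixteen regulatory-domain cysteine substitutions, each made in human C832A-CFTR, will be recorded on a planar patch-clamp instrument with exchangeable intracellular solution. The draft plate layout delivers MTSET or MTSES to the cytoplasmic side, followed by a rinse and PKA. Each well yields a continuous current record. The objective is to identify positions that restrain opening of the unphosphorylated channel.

**Primary comparison.** Every plate will include C832A without an added cysteine, and mutants will be tested against it. Testing each well only against its own baseline would produce false hits, because cytoplasmic MTSET increases parent current two- to threefold regardless of phosphorylation. Rinsing does not remove the pre-PKA increase, so persistence cannot establish labeling of the intended site.

**Layout change.** MTSES will be dropped from screening. At 50 µM it causes deep, irreversible inhibition of the parent, making normalization unreliable. Negative charge will be examined through separately validated aspartate or glutamate substitutions.

**Qualification.** Evidence for these background effects is limited and varies among laboratories. We will first measure both in dedicated parent wells on this instrument.

**Recording.** All constructs will receive identical treatment.

1. Record for at least three minutes in 1 mM ATP without PKA.
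2. Perfuse 50 µM MTSET to a plateau, checking whether more adds anything.
3. Rinse with ATP present.
4. Add 75 nM PKA and record the final plateau.

**Endpoints.** After leak subtraction, we will compute F = I(after MTSET)/I(ATP alone) and A = I(after MTSET)/I(after subsequent PKA). Both will be reported, since small baselines destabilize F and general potentiation should largely cancel in A.

**Decision rule.** A hit requires F significantly above the parent's F. Responsive positions may reach roughly ten- to twentyfold, but that range will not serve as a threshold.

**Follow-up.** Fresh wells will receive MTSET after PKA. An excess over parent confined to the unphosphorylated state will support relief of inhibition without excluding direct stimulation. Alanine substitutions will test the native side chain, since adducts can disturb neighbors and cysteine can preserve inhibition. Lysine substitutions will test whether an adduct mimic produces PKA-independent activity, although a positive result will not prove that charge is responsible.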